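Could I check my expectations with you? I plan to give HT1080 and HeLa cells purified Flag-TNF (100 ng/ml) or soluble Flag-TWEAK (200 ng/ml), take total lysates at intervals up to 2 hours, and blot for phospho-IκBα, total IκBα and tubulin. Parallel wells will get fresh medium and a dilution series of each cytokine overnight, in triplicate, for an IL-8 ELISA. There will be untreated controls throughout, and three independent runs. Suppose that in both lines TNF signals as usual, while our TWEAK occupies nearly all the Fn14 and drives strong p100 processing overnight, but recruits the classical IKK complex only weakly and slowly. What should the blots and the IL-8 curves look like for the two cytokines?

I first want to know whether anything besides signalling separates the two treatments. The doses differ by mass, but the trimers are of broadly similar size, both are at a few nanomolar, and Fn14 is nearly saturated. Underdosing therefore can't explain a weak TWEAK response.

Next I wonder whether the blot normalisation really cancels. Tubulin corrects for loading, but phospho-IκBα is destroyed soon after it forms, and total IκBα reflects both degradation and resynthesis. TNF could thus give a faint phospho band at 15 minutes simply because little IκBα remains. That could mislead me at a single time point, but a time course including 2 to 5 minutes resolves it.

The ELISA also compares accumulation overnight, whereas the blots cover two hours. Could slow signalling let TWEAK catch up? It would need to sustain IL-8 transcription about as well as TNF does. The IL-8 promoter depends mainly on RelA with AP-1 and C/EBP, and p52/RelB is a poor substitute, so I expect only a modest gain. Fresh medium removes previously accumulated IL-8, and each line's untreated wells account for continuing basal secretion.

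With TNF, then, I expect phospho-IκBα to peak within roughly 5 minutes, total IκBα to largely disappear by 10 to 30 minutes, and resynthesis to be evident by 60 to 120 minutes, often with renewed phosphorylation. With TWEAK, I expect faint, delayed phosphorylation, perhaps from 30 to 120 minutes, and little or no loss of total IκBα. Tubulin should stay constant. TNF should give a strong, saturating IL-8 curve, while TWEAK should give a shallow rise to a much lower plateau, possibly barely above background. Absolute levels will differ between the lines, but both should show this ordering despite strong p100 processing.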